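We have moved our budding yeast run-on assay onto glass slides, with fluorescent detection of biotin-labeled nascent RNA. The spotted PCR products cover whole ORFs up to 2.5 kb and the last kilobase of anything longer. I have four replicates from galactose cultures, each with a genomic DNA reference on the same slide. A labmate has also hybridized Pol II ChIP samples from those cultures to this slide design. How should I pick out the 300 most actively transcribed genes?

Most people would divide by genomic DNA, level the step at 2.5 kb, and sort. That can crowd the list with short genes, because within a probe design, run-on signal can still fall with length faster than polymerase occupancy does. The suspected cause lies in the labeling reaction, which your slides have not changed. ChIP has no such reaction, so let it set how much slope to keep.

Normalize and average your run-on/DNA ratios. Convert log2 run-on and log2 coding-region ChIP to z-scores over shared genes, saving the run-on log2 mean and SD. Fit lowess curves against ORF length for both assays, starting at a 20% span and treating whole-ORF and last-kilobase spots separately. Then calculate:

bias = run-on curve − ChIP curve

corrected log2 rate = (run-on z − bias) × SD + mean

Take your top 300 once the corrected trend follows ChIP without an extra step. The evidence comes from one membrane platform and assumes ChIP's trend is real, so inspect your own fold error, 2^(bias × SD). If the curves already coincide, skip the subtraction.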